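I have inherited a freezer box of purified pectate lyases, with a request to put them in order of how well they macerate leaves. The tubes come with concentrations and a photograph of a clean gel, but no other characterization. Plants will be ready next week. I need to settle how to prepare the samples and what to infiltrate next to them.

My instinct is to make one batch of buffer, but what would a firm leaf then tell me? The enzyme might be poor, or merely far from its working pH. Even relatives can have acidic and alkaline optima, so I would partly be ranking their fit to my buffer.

I need pH curves first. I'll follow polygalacturonate cleavage at 235 nm, with calcium and matching blanks, in overlapping acetate, MES, Tris and glycine buffers from pH 3.8 to 10. Each protein then gets dialyzed at its peak, or the nearest pH it tolerates. Phosphate is out because it precipitates calcium.

After spinning and rechecking activity and concentration, I'll infiltrate at 0.4 mg/mL with equal calcium. Acid or alkali alone can hurt leaves, so every sample needs its own final dialysate beside it, plus inactivated enzyme. I'll score softening at five hours and daily for a week, and attach a pH to each rank.

Direct evidence in leaves is slim. Adding patches in one common buffer will show me how much this matters for my box.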